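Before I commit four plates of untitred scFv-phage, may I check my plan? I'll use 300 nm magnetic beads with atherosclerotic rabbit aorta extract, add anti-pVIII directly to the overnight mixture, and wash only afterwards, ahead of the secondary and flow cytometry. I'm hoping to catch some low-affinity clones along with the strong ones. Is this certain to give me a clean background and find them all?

You can expect the clean background. On those beads, your order keeps nonspecific signal low and constant from 10^8 to 10^10 pfu/mL, whereas spinning beforehand lets abundant phage resemble binders.

Finding every clone isn't assured, because the effect on sensitivity to weak binders remains unproven. Run a known binder beside scFv-free phage across that range, and try titrating the antibody if their ratio sags at the top.

Go ahead with it as a prescreen: use 1 µg/mL anti-pVIII for one hour at room temperature, followed by a spin, a single PBS wash and the secondary.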